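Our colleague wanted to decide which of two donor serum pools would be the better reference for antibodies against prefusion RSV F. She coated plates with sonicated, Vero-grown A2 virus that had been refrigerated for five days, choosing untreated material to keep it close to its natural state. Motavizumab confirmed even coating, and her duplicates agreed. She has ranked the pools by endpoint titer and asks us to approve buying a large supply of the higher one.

Treating unfixed virus as native is customary, but F refolds unaided. After sonication and five refrigerated days, these titers probably reflect mostly postfusion binding, which motavizumab cannot reveal. Postpone the purchase. Repeat with virus harvested cold near 60 hours, without sonication. Use it that day, or fix it fresh in about 0.05% formaldehyde for 12–24 hours at room temperature. That concentration is provisional, so check that the AM22-to-motavizumab concentration ratio, calibrated against stabilized prefusion F, and total F both stay high. Even then, titers include antibodies recognizing both conformations.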